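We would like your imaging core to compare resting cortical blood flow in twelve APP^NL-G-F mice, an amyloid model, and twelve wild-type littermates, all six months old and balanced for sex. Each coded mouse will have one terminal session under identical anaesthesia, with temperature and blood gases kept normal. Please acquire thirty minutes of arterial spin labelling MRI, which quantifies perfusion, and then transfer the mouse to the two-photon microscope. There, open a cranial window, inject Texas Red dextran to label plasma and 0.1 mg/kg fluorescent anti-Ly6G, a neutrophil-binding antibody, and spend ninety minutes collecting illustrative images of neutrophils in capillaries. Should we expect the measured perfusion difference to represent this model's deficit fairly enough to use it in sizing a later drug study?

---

The perfusion figure comes from a small difference between labelled and control MRI images, which reflects how much magnetically tagged arterial water reaches the cortex. That signal represents the model's deficit provided that tagged water is detected comparably in both genotypes and that the procedure has not altered flow beforehand.

The antibody deserves attention because anti-Ly6G can release neutrophils stalled in capillaries and raise cortical flow in amyloid mice, which could shrink the very difference being sought, though labs have reported mixed results on this effect. Here, however, it is injected after the MRI is complete, and the session is terminal, so no mouse is ever scanned after exposure. The same order of events excludes any effect of the craniotomy or dextran on the perfusion data. Even if this low labelling dose changed neutrophil behaviour, it would affect only illustrative images.

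Anaesthesia does act during the scan, and it alters vascular tone. Both groups receive the same regimen, though, and normal blood gases and temperature remove the main routes by which unequal respiratory depression or cooling could imitate a deficit. The result will describe anaesthetised mice, as is usual for such measurements. Slower arrival of blood in the amyloid group could also exaggerate the difference, because the tag decays in transit. Mouse transit times are a few tenths of a second, against a blood relaxation time of around two seconds, so an extra fifty milliseconds would cost only about two or three percent of the signal.

With twelve mice per group, the standard error of the difference is the square root of two twelfths, or about 0.41 of the standard deviation between animals. That is ordinary pilot uncertainty, which will be visible in the confidence interval and does not push the estimate in either direction. Coding, littermate controls and sex balance protect the comparison further.

The measured difference is very likely to be a fair estimate for this model at six months and a reasonable basis for sizing the drug study. The work should go ahead as planned.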